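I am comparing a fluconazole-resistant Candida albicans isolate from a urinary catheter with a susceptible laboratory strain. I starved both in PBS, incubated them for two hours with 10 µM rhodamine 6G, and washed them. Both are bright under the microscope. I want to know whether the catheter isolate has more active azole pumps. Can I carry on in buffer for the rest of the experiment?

Add glucose to 2% in the PBS and follow the loss of fluorescence, keeping a glucose-free portion of each strain for comparison. Buffer becomes a problem when the probe is a coumarin-tagged azole, which can leave even susceptible cells dark unless they are loaded in rich medium. Your dye is rhodamine 6G, which loads well into starved cells, as both strains show. Image at matched times and settings, and subtract background. Faster glucose-dependent fading in the catheter isolate supports greater efflux activity.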